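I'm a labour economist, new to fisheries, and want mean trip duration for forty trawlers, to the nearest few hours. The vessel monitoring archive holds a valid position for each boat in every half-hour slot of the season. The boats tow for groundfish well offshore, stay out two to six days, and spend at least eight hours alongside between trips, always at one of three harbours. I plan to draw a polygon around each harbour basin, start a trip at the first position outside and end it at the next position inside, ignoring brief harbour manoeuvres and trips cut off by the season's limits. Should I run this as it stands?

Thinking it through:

I first wonder whether a real return to port could go unrecorded, merging two trips. With a valid position every half hour and at least eight hours alongside, each stay should leave about sixteen positions inside a polygon. The archive is complete and all landings are at the three harbours, so neither transmitters sleeping in port nor visits elsewhere provide a way to lose a stay.

Next I consider whether something other than a trip could look like one. Position jitter near the boundary or a shift of berth could create a short exit, but those are easily separated from voyages of two to six days, and the plan already ignores them. A boat fishing close to the entrance could clip a polygon and split its trip, but these boats work well offshore. Slow towing cannot be mistaken for mooring either, because the rule uses location alone.

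Timing error looks small. The first outside position comes up to thirty minutes after departure, and the first inside position comes up to thirty minutes after return. Those delays tend to cancel, leaving each duration within about half an hour and the mean closer still. Transit within the basin should add little against a tolerance of a few hours.

Dropping trips cut off by the season's limits slightly favours shorter ones, since long trips are more likely to straddle a boundary. That affects at most two trips per boat, and over a season of ordinary length I would expect the bias to fall within the required precision. The result will measure time away from harbour, which is the trip duration being sought.

I am confident the method suits these data. Yes, run it as it stands.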